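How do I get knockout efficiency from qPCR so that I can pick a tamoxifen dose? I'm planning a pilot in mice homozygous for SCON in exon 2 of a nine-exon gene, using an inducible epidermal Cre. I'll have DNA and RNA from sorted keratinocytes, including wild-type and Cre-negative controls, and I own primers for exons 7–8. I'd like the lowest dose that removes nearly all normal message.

Most people would raise the dose until the 7–8 signal vanished, but it can persist even after complete recombination. Cre leaves SCON's donor in place, and that donor can splice onto exon 3, cutting out the back end of exon 2. Your primers would amplify those transcripts, tempting you to give more tamoxifen to cells that have already recombined.

Not every lab sees the same splicing, so find out what your line does. Run RT-PCR from exon 1 to exons 3 and 4 in controls and treated mice, and sequence the bands, including dim ones.

Most importantly, add qPCR across the exon 2–3 junction. Calculate 100 × 2^(−ΔΔCt) for both assays with wild type as the calibrator, since Cre-negative mice can already skip in a fraction of transcripts. Messages retaining the stop-containing remnant also carry the 2–3 junction, so use your gel to interpret leftover signal.

Choose the lowest dose at which normally spliced message is nearly gone and genomic PCR shows near-complete recombination, confirming protein loss if you have an antibody.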